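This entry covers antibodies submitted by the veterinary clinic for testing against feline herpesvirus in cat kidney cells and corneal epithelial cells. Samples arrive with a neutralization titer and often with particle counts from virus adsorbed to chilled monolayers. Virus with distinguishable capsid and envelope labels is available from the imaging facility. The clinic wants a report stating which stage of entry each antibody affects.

Most people would first compare the chilled counts and, finding no difference, report a block after attachment. Those counts may chiefly reflect heparan sulfate tethering and can miss a roughly twofold loss of particles at 37°C. Steps 3 to 5 are therefore required for that verdict.

1. Hold virus for two hours at 37°C with buffer, neutralizing antibody or matched inactive antibody. Use each mixture for cold binding, warm binding and infectivity, so that the results are comparable.
2. Adsorb on ice for 60–90 minutes, wash and fix. This measures initial contact. A heparin control verifies only that tethering is detectable.
3. Inoculate other monolayers directly at 37°C. After 20 minutes, change to medium with the same treatment, and fix 100 minutes later. Warmth allows firmer receptor binding to contribute.
4. Total the surface and internal particles per cell. Omit protease, which would remove attached virus. Record treated divided by control as A.
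5. Determine the fraction of capsids without envelope signal, and record treated divided by control as P. Using a fraction keeps poor attachment from being mistaken for poor penetration.
6. Compare A × P, the approximate capsid delivery, with relative infection. Much lower infection means that part of the block is unaccounted for.
7. Report reduced cold counts as impaired initial attachment, low A alone as probable impaired stable attachment, and low P with normal counts as support for a penetration block. List mixed effects and treat each cell type separately, since mechanisms can differ.
8. To examine a late block, add antibody after cold adsorption, warm, and pulse briefly with polyethylene glycol. Rescue without enhancement of controls implicates fusion or preceding uptake but leaves an attachment effect possible.
9. If A is low, fix samples at earlier times to check for degradation. The temperature discrepancy is known from a single cytomegalovirus inhibitor and may not apply here.

If warm data are unavailable, state that stable attachment at 37°C was not tested.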